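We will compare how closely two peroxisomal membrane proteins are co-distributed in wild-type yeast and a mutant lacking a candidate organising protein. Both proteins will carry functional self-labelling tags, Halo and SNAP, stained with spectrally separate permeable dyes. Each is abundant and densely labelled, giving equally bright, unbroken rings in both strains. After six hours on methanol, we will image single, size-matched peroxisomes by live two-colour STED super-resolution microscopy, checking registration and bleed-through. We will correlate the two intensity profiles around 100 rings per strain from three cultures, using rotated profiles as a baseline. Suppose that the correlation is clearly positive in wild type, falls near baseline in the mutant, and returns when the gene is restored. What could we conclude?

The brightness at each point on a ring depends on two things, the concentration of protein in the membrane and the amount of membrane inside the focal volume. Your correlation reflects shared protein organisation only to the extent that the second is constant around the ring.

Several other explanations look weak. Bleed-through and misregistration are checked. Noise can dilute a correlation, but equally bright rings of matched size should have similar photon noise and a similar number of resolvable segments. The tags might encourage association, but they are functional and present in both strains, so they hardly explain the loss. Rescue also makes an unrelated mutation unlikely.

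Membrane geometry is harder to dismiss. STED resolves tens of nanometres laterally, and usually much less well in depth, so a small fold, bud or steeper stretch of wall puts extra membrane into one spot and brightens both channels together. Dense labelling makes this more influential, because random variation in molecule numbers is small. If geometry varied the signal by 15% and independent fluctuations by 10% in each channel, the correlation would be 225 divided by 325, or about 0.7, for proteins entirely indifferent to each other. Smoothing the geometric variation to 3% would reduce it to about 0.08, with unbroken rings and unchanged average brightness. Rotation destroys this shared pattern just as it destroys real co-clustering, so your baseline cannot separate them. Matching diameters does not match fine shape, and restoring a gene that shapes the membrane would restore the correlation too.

But does anything you describe point to such a change? I chose those percentages to show a possibility, and they are not estimates for your cells. You are comparing single organelles of matched size, with equally bright, unbroken rings in both strains. Ordinary optical sectioning should affect them alike, so the gene itself would have to create the folds. That would be an indirect way of concentrating both proteins in the same places, which limits what you can say about mechanism while leaving the dependence intact.

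The more damaging possibility would be that the mutant profiles were merely scattered detections of too few molecules. Abundant, densely labelled proteins in both strains exclude that, so both STED channels are suitable for correlation.

Go ahead as planned. With that result, you could conclude with good confidence that the co-distribution of these proteins depends, directly or indirectly, on the candidate gene, at this resolution and growth stage. Report the effect for each culture, and leave open whether the candidate binds the proteins or shapes the membrane they share.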